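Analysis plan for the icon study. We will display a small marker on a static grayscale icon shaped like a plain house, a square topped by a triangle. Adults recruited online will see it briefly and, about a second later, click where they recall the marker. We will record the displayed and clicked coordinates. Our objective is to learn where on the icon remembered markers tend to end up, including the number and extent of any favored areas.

Each click combines a bias that people share with the noise of one attempt. When clicks are passed on as stimuli for other people, positions drift into graded clusters. On simple shapes these lie toward edges and vertices and outnumber the classic prototypes. A model with a preset count cannot reveal the extra regions, so we will estimate the entire density by serial reproduction.

**Collection.** About 500 chains will begin at uniformly random positions. Icon and marker will appear for one second, followed by a one-second wait. The icon will return at a randomly shifted screen location for the response. That response, relative to the icon, will go to someone new to the chain. About 20 iterations will yield roughly 10,000 responses, and each participant may serve once in each of many chains.

**Stability.** We will compare the last iterations to confirm that the distribution has stopped changing.

**Estimation.** We will smooth the final positions with a Gaussian kernel of width 0.025 of image size and describe each region's position, strength and elongation. Corner detection will not stand in for this map, since clusters also form at illusory corners.

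**Reporting.** Any peak count will carry its kernel width and viewing conditions, including exposure and contrast. Exposures of 200 to 300 milliseconds simplify the map, and low contrast or image noise alters it.

**Is this sure to work?** For groups recalling one dot on a static grayscale shape after a second, we can rely on it to show more detail than prototype fitting. It will not deliver a validated number of attractors, because peak counts depend on smoothing and sample size. Its more reliable location of peaks from equal data is also not established for every case. Our objective rests on the detail, so we will run the chains and make the full map our primary result.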